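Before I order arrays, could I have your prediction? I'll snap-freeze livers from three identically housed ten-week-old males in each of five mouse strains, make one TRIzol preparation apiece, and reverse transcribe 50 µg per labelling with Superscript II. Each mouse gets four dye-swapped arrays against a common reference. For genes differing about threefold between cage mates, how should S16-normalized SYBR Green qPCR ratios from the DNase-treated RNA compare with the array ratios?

Both methods measure a transcript relative to the rest of the sample. The common reference cancels when you compare two mice, dye swaps remove dye bias, and S16 corrects the qPCR for input and overall cDNA yield.

With only one extraction per mouse, could preparation differences pass for biology? Both assays would inherit them, but differences in yield affect transcripts together and normalize away. A false threefold change would need selective loss of particular messages, as with badly degraded RNA, and that is unlikely in snap-frozen liver processed identically in TRIzol. Reverse transcription noise is typically much smaller than threefold, averages down over the labellings, and would not recur systematically in the separate qPCR reactions.

So I expect the qPCR to agree in direction and approximate size, at roughly threefold, or about 1.6 cycles after S16 correction. Some ratios will come out a little larger, since array background and cross-hybridization compress differences. Changes that big should reflect real variation between cage mates, and I would go ahead with the order.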